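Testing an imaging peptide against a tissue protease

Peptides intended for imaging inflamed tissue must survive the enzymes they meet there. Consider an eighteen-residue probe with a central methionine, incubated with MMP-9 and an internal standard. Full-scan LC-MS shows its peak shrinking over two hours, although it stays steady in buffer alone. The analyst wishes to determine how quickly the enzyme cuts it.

The methionine is the telling detail. Its oxidation adds 16 Da without breaking the chain and can affect almost half the molecules within two hours. Stability in buffer does not exclude this, because the enzyme preparation may influence oxidation, although that link remains uncertain. To check, extract the singly and doubly oxidized ions from every run. Add their peak areas to the unmodified probe's, divide by the internal standard area, and compare with time zero. Fit a cleavage rate only when this combined quantity declines and fragments emerge.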